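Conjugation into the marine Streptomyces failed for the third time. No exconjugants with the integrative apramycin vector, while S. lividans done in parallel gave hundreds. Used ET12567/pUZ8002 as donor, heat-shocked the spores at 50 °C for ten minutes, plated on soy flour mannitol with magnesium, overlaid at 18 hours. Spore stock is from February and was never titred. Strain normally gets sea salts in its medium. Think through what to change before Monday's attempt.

My best bet is that the recipient isn't surviving or growing, since S. lividans clears the donor and vector.

1. I'll titre the spores today, with and without heat shock, on the usual medium and mating agar with and without sea salts. Poor counts everywhere mean fresh spores or mycelium are needed, while losses after heating mean trying 45 °C or no shock.
2. On Monday I'll use about 10⁸ viable spores per plate with zero, half and full sea salts, since salt may hinder the donor.
3. I'll overlay at 18 and 30 hours, include a recipient-only nalidixic acid control, and keep plates for three weeks.

If growth is good but exconjugants are still absent, I'll suspect restriction or a missing attB site and try mycelium and a different integrase.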